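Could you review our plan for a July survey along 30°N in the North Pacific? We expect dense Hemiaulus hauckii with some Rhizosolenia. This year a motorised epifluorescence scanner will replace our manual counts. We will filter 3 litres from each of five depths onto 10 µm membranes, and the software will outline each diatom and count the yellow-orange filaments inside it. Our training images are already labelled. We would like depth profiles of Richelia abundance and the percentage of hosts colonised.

Use the scanner to count hosts, but measure the symbiont content of H. hauckii in living cells crushed on glass. In these blooms its Richelia can emit only red, like the chloroplasts, and optical interference from the membrane conceals it. Your software could return zero when almost every cell is colonised.

1. Obtain hosts per litre for each species by dividing whole-filter counts by 3 litres. Keep the direct counts of orange Richelia in Rhizosolenia, although success there cannot validate a zero in H. hauckii.

2. Make a gentle net tow at every station and mount the catch in seawater on glass slides while it is alive. Do not rely on preserved samples.

3. Choose H. hauckii cells from many chains and count them while intact. Then press the coverslip lightly and tease the contents apart, since only some unbroken cells reveal their symbionts.

4. Use epifluorescence optics that transmit red. Call a host positive if it has a trichome with a terminal heterocyst, whatever the colour, and record colour and heterocyst number. Call it negative only once the contents are dispersed. List unreadable cells separately.

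5. Divide positives by hosts scored to obtain prevalence. At each depth, heterocysts per litre = hosts per litre × prevalence × mean heterocysts per positive host. The tow provides only the last two terms.

6. Estimate uncertainty from differences among chains and tows, and state that your profiles assume these ratios are constant with depth. Nearly complete colonisation and about two heterocysts per host are plausible, but use your own values.

7. Compare scanned filters, intact cells on glass and crushed cells at the first station and in each new water mass. Where symbionts are orange and all three agree, scanning is sufficient.

This advice rests on field observations from one region. Whether other optics or membranes reveal the red symbionts is unknown, so that last comparison is also the test of your instrument.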